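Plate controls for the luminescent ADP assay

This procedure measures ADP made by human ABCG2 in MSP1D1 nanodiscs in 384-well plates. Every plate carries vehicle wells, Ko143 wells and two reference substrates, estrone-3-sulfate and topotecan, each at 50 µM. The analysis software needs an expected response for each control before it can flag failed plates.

1. Set topotecan's expected signal below vehicle and estrone-3-sulfate's above it. Both stimulate in liposomes, but in discs empty ABCG2 cycles faster than topotecan-loaded ABCG2, which probably closes more slowly. Requiring two increases would reject good plates.
2. Fix the acceptance ranges using titrations on independent disc batches, because support for this pattern is limited and lipids may affect it.
3. Define full inhibition with Ko143 alone. Label other decreases "reduced hydrolysis" until transport has been measured directly, since genuine cargo can dim a well too.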